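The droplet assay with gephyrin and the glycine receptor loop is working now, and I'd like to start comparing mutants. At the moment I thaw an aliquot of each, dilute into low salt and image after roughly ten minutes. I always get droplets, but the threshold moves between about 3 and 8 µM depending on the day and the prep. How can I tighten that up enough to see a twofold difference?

My best bet is variable salt carryover from the stocks, since small changes in ionic strength shift the threshold sharply. Dialyse all proteins against the same buffer and top up each reaction with it so that final salt is identical. Then tighten the following:

- Control stock quality. Use single-use aliquots of the same gel filtration species, spin at 20,000 g for 10 minutes after thawing, and measure concentration afterwards. Check for clipping on a gel and for nucleic acid by A260/280.
- Fix temperature, mixing order and timing, adding the low salt buffer last.
- Use sealed, PEG-passivated wells and keep labelled protein below about 2%.
- Replace scoring by eye with droplet area fraction across eight concentrations in 1.3-fold steps, at a fixed gephyrin to loop ratio. Extrapolate to zero area for the threshold.

To locate the variation, run two wild-type preps side by side on three days. Disagreement within a day points to the preps, while shifts in both point to handling. If it is the preps, compare which fractions you pooled. Bacterially expressed gephyrin elutes as trimers and higher oligomers, and a varying mix might shift the threshold, which you can check by testing each pool separately.

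Include wild type in every session and report each mutant as a ratio to it, using at least two preps. That should resolve twofold even if absolute values drift. If imaging stays noisy, spin down the droplets at assay temperature and compare the gephyrin left in the supernatant at identical inputs.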